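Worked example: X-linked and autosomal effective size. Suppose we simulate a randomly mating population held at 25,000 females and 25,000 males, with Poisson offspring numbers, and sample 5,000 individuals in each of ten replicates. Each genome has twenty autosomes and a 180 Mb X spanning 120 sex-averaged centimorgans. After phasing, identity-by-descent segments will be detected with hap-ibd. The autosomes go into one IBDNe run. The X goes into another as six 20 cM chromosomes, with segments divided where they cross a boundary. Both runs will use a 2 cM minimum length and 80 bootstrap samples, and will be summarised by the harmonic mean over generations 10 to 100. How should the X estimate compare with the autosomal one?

IBDNe infers population size from the number and lengths of shared segments, allowing for segments that run into chromosome ends. Dividing the X shortens some segments, which might seem to make their ancestors look older. However, each piece is supplied as a chromosome, so a cut is handled like a natural end, and 20 cM is ten times the minimum length. Little bias should result.

The comparison therefore follows chromosome numbers. The autosomal estimate should be near 50,000. For the X, Ne = 9NmNf/(4Nm + 2Nf) = 37,500. Across replicates, the X estimate should be **about three quarters of the autosomal one**, with wider bootstrap intervals because it rests on much less genome.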